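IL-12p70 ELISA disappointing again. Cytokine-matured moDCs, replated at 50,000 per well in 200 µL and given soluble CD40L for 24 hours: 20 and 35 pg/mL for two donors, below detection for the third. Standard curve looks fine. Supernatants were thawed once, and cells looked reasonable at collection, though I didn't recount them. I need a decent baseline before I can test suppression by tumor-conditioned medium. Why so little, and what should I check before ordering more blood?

Those numbers are unsurprising for this setup. Cytokine-matured DCs make little IL-12p70, especially if the cocktail contains PGE2, and CD40L usually needs IFN-γ alongside it. I'd address these in order.

- The stimulus is probably too weak. Add 1,000 IU/mL IFN-γ and use multimeric CD40L or CD40L-expressing cells, because plain soluble preparations crosslink CD40 poorly.
- The DCs may be past their productive window. Stimulate immature day 5 or 6 cells instead, or mature with IFN-γ and without PGE2.
- Your density is lowish, and replating losses would worsen that. Use 100,000 counted live cells per 200 µL.

Before ordering blood, check your cocktail and CD40L datasheet, and assay leftover supernatant for IL-12p40. Plentiful p40 suggests functioning cells lacking the IFN-γ signal, while little points toward weak CD40L or cell loss. One thaw is unlikely to matter.

With any frozen monocytes, compare immature and matured DCs given CD40L, CD40L plus IFN-γ, or 100 ng/mL LPS plus IFN-γ. Immature cells given the last usually yield hundreds to thousands of pg/mL, making it your fallback if CD40 signaling isn't essential. If TNF-α is your only maturation stimulus, also try washing out IL-4 and maturing in just GM-CSF and TNF-α, since IL-4 during that step can lower later IL-12p70. Don't extend this to immature cells given LPS or CD40L directly, where IL-4 can raise it.

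For the suppression experiment, add conditioned medium before stimulation, match it with unconditioned medium, and normalize within each donor, since output varies widely.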